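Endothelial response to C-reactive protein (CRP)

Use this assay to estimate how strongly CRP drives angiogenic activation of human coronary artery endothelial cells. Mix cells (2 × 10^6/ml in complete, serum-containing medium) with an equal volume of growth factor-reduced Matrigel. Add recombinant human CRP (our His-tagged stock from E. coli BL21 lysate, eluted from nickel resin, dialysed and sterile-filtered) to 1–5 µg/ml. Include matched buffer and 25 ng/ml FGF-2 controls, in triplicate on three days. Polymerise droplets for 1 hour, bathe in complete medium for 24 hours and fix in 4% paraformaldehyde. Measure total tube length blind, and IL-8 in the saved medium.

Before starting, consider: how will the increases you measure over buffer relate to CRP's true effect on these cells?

Let's follow one endothelial cell. We detach it, mix it into cold Matrigel and add our protein. As the gel warms and sets, the cell meets CRP along with whatever came with it from E. coli. Nickel purification commonly leaves endotoxin behind, dialysis retains its large aggregates, and a sterile filter lets them through.

Within minutes, LPS-binding protein and soluble CD14 from our serum are delivering that endotoxin to the cell's TLR4. Before the hour is up, NF-κB is in the nucleus and IL-8 transcription has begun. Adding the bathing medium dilutes both CRP and endotoxin, but the response is already under way. The cell secretes IL-8 over the following hours, and its migration and tube formation may change too. By fixation, we are looking at a cell that has been responding to bacterial material for a day.

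Would there be enough to matter? These cells respond to roughly 0.1–1 ng/ml of LPS in serum. At 5 µg/ml CRP, that takes only 0.002–0.02% contamination by mass, which a preparation with no removal step can easily exceed. Our buffer control lacks this contaminant, and FGF-2 only shows that the cells can respond. Even a tidy dose response won't help, because endotoxin rises in step with CRP.

We should also ask whether the cell sees native CRP. Bacterial expression can yield misfolded or monomeric protein, which can be more inflammatory than the pentamer, although we can't size that without checking the stock.

So our increases will probably overstate CRP's true effect, most clearly for IL-8 and less predictably for tube length, and they could appear even if CRP does nothing. We should measure endotoxin first and use verified pentameric, azide-free CRP, preferably human or mammalian-expressed, keeping final endotoxin below roughly 0.01 ng/ml. We can then add a TLR4 inhibitor arm and a matched LPS-only control, and attribute to CRP the response that persists with clean protein.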